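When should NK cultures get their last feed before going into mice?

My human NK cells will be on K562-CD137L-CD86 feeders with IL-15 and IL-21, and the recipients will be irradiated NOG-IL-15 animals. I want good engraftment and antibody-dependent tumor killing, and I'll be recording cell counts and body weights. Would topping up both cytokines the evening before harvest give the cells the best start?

Skip the top-up. Keeping those cytokines in until harvest causes weight loss in the recipients 24–48 hours after transfer. It generally passes, but it is worse in irradiated animals and can be drastic, depending on the donor. A short rest prevents it, and you keep what you care about: rested cells last at least as well at around three weeks and retain antibody-dependent antitumor activity. Make your last medium change a wash into cytokine-free medium, leave the cells there for the final 2–4 days, and then inject.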